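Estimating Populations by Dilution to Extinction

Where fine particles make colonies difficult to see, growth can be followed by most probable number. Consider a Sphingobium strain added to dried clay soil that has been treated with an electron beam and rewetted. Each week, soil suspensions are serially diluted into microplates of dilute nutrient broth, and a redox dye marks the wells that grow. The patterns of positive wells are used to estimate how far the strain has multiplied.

A positive well shows that something viable entered it, without showing what. Electron beams, like gamma rays, can leave resistant bacteria alive in dry soil even at high doses. After wetting, these cells can multiply on the remains of killed organisms until they turn wells positive at the highest dilutions. Reading every well as Sphingobium then overstates its growth. Incubated soil controls and identification of the growth are the essential safeguards, and wells containing only broth cannot replace them.

1. Screen the batch by incubating rewetted soil and culturing samples on successive dates. Allow cultures at least a week to develop.
2. Should growth occur, autoclave the soil in its experimental bottles no more than a few days before inoculation, then screen again. A reasonable first setting is 123°C for 20 minutes, with about 50 g of moist soil in a 500 mL bottle. Because heat changes soil chemistry, apply it throughout.
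3. Keep replicate bottles of uninoculated soil at the same moisture and temperature. Put them through the same dilution procedure on every date, including the last, and report the smallest detectable population.
4. Introduce washed cells, estimate their recovery immediately and continue sampling to the plateau.
5. Test positive wells by strain-specific PCR, or subculture them onto a medium that selects for the strain and yields nothing from control soil. Recalculate the most probable number using only wells in which the strain grew.
6. Compute net doublings as log2(confirmed final estimate/day-zero inoculant estimate), expressing both per gram of dry soil.

If the controls remain negative and identity is confirmed, the dye readings suffice and no extra sterilization is needed. In the absence of both checks, they estimate only a ceiling on the recoverable strain. The frequency and size of this error are not well documented, so the controls must show whether it affects the soil at hand.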